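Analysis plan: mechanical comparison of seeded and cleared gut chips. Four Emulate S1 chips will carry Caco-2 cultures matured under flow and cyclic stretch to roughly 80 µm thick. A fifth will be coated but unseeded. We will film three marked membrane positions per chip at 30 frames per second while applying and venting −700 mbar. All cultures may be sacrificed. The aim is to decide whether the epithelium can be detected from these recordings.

The primary endpoint will be the retardation time, τc. Such epithelium prolongs it by approximately half, and the prolongation vanishes when the layer is removed. Steady strain does not detectably respond to the layer and will serve only to calibrate loading and verify linearity with pressure.

We will focus on the resting membrane and initially record six seconds after each abrupt release. Crosswise strain will be the fractional excess of pore spacing over its resting value. A linear fit of ln(strain) on time, restricted to sharp frames above the noise floor, will yield τc = −1/slope.

Because agreement between laboratories is incomplete, the design tests the effect directly. Without altering the pneumatics, we will record five releases per position at three stages: untouched, sham-flushed, and one hour after trypsin addition with cells washed out. The unseeded chip will undergo every stage. Paired changes will be summarised per chip.

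We will declare the epithelium detected if τc falls beyond repeat scatter after cell removal, but neither after the sham nor in the unseeded chip. Otherwise we will retain conventional assays.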